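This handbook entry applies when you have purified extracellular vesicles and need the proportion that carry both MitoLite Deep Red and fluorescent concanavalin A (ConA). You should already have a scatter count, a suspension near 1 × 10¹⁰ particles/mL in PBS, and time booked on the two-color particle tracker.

1. Titrate each dye alone, avoiding saturation and particles in dye-only blanks, so that counts reflect stained sample.
2. **Give MitoLite a head start.** Mix 1 µL of working solution with 10 µL of vesicles and leave in darkness at room temperature. One hour is a starting guess. Never premix the dyes: although their targets differ, co-incubation with ConA can remove nearly all MitoLite detection.
3. Add 1 µL of ConA working solution without washing. Allow about two hours overall so that both labels can bind.
4. Dilute to 1 mL with PBS, then record scatter and both colors.
5. **Compare each channel with its single stain**, because interference can persist. Divide fluorescent by scatter concentration, then divide the dual-stain value by the single-stain value. Match volumes, concentrations and exposure times. If losses exceed replicate variation, lengthen the first incubation or reduce ConA.
6. For each new vesicle source, include a simultaneously stained tube, since supporting evidence is narrow, and an unstained tube to reveal aggregation.
7. Express double positives against each channel separately, since those totals can differ severalfold.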